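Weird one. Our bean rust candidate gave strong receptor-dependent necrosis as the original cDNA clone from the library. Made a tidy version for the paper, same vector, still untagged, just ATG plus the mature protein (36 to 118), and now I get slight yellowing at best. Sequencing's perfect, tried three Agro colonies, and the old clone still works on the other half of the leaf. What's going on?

My best bet is that you've trimmed too far. Thirty-five residues is long for a fungal signal peptide, so the prediction may have overshot into residues needed for stability or recognition. Even a few can matter. The old clone working doesn't prove secretion is needed, as full-length effectors can trigger intracellular receptors too. Compare cleavage sites in SignalP and PrediSi, and confirm that the original reading frame ends at 118.

Next likeliest is that it needs the secretory pathway, because the receptor is at the cell surface or the protein needs disulfides to fold. Otherwise, the new start may give poor translation or an unstable protein.

I'd make these together: the full native ORF without UTRs, versions with ATG before residues 21, 26 and 31 (plus any alternative predicted start), and the PR1a signal peptide fused to 36 to 118. Keep the old clone's vector and ATG context, and compare them beside it, with and without receptor.

Rescue by a longer trimmed version means you cut too far, though it won't identify the natural cleavage site. Rescue by PR1a suggests secretion matters. If only the native ORF works, it may need both secretion and those residues. If none works, sequence the entire library insert for a difference or second ORF.

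For the paper, the native ORF is perfectly respectable, and your weak construct could become a useful control.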